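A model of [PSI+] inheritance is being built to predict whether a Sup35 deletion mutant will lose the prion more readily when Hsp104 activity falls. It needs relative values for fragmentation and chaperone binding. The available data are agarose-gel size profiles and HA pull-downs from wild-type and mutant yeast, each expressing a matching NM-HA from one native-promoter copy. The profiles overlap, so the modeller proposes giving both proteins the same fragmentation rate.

The prediction depends on which aggregates those profiles describe. Aggregates grow by converting soluble Sup35 and divide through chaperone action. NM-HA enters them, so the measured sizes reflect the rates of a mixed polymer. A fragment can thereby erase a mutant's size shift, even at single copy with native expression and the same deletion. Easier chaperone recruitment is a possible but unproven reason. The overlap therefore shows only that no difference is detectable with NM present, and equal rates could overstate the mutant's stability.

It follows that the essential input is a tracer-free comparison. Run wild type and mutant on semi-denaturing agarose gels at matched protein levels. Masking is established only for one deletion in strong [PSI+] in one background, so this pair may also overlap.

Tag-based capture must leave that result intact. Place a small epitope between M and C in full-length Sup35 of each genotype, run tagged and tracer-free pairs together, and accept the tag only if the difference keeps its direction and approximate size.

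Next, captured Sup35 includes soluble molecules, whereas the model needs binding to aggregates. In SDS at 53°C, only the soluble protein is free to enter a polyacrylamide gel, while 100°C releases all of it. Thus the soluble fraction is s = signal at 53°C / signal at 100°C, and the aggregated share is 1 − s. With the validated tag, binding = co-captured chaperone / [captured Sup35 × (1 − s)].

Finally, fragmentation creates seeds, so their recovery independently tests a small or absent shift. Treat tracer-free cells with 3 mM guanidine hydrochloride for about 12 hours, stopping before curing, then wash and count seeds as they rebound. Steady-state counts can miss a defect, while a weakened Hsp104 allele can magnify it. If conversion is unchanged, slower recovery together with larger aggregates and more soluble protein justifies a lower fragmentation rate in the model.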